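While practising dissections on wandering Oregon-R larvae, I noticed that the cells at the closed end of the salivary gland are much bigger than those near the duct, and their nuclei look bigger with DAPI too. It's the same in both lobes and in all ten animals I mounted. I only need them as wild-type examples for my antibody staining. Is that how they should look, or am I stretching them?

Yes, that's how they should look. Cells at the closed (distal) end go through more rounds of endoreplication than those near the duct, so both the cells and their nuclei are larger. Stretching would give elongated cells and nuclei, varying from one mount to the next.

Go ahead with your staining, keeping three things in mind:

1. Compare the same region between animals, since size and DNA content affect the signal.
2. Set your exposure on the brightest region so that nothing saturates.
3. Support the coverslip with spacers to avoid flattening the large cells.

You may also see a ring of tiny, crowded nuclei where the gland meets the duct. That's the imaginal ring, which is also normal.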